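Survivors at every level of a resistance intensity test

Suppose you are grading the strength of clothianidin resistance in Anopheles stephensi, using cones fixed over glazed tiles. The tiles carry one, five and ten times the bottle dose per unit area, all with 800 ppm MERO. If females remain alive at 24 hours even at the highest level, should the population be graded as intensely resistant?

Likely cause: The baseline dose is too low. At this MERO level, clothianidin is over a hundredfold less potent against Anopheles stephensi on tiles than in bottles. Even the tenfold step can therefore leave susceptible females alive.

Remedy: Raise MERO to 2000 ppm, which cuts the gap to about tenfold, and rebuild the baseline with a susceptible colony.

Coat 15 × 15 cm tiles with 1125 µl each and allow 60 minutes to dry. Cover several orders of magnitude up to 500 mg/m² (mg/ml × 50 = mg/m²). Include uncoated, acetone-only and MERO-only controls, since this much MERO exceeds WHO sublethal levels.

Give triplicate groups of 10 non-blood-fed females, 2–3 days old, 30 minutes under the cones. Supply 10% dextrose after 4 hours and record deaths at 24 hours. Apply Abbott's correction when 5–20% of controls die, discard runs with higher losses, and fit the curve.

Withhold the intensity grade. Try twice the tile LC99.9 as a provisional baseline, and retest the field population starting there.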